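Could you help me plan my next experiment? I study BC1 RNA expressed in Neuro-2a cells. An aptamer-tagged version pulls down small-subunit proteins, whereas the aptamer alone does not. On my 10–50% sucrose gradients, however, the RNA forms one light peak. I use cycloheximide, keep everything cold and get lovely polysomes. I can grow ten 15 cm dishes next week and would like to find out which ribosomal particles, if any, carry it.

Your complex may be coming apart on the gradient, and holding it together could take much more formaldehyde than polysome recipes suggest. Spend those dishes on a dose series.

1. Assign two dishes each to 0, 0.5, 1, 2 and 3% methanol-free formaldehyde in serum-free medium. Keep your cycloheximide, fix for 10 minutes at room temperature, and quench with 100 mM glycine. I would bet on 2%, though experience across RNAs is limited.
2. Wash, add detergent lysis buffer, and give five 10-second sonication pulses on ice at roughly 30% output. Your fixed polysomes will tolerate this, and the cells open poorly otherwise.
3. Clear, filter and fractionate. Before extracting RNA, digest with proteinase K in sarkosyl and EDTA for an hour at 42°C and another at 55°C.
4. Sum BC1 from 40S through the polysomes and divide by all BC1 recovered. Take the dose where gains cease, or the highest that still lyses efficiently. Expect your lovely peaks to spread, and accept that.
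5. Verify that BC1's partners move with it and eIF3 stays mainly at 40S.

Present any shift as comigration supported by your pulldown, since it cannot give absolute occupancy.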